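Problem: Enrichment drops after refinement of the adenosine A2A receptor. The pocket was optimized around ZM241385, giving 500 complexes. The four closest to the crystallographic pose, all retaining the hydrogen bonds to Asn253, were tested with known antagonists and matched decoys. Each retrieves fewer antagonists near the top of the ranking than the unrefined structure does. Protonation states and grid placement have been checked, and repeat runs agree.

Likely cause: Refinement favors its own ligand's chemotype, sometimes excluding others. Accurate poses do not prevent this, and rejected complexes with inverted ligands or missing hydrogen bonds may screen better.

Remedy: Return to all 500 and select about 25 using only combined docking and protein-quality scores. Cluster their interaction fingerprints, starting at a Jaccard distance cutoff of 0.6. Rerun the enrichment test on each cluster's highest-ranked model, including one-member clusters. Verify any gain with antagonists unused in selection. Improvement is not assured, so retain the unrefined structure if nothing beats it.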